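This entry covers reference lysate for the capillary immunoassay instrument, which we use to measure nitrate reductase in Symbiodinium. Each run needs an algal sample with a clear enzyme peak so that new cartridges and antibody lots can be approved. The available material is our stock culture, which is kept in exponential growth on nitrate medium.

Make the reference from starved cells freshly resupplied with nitrate, because routine stocks may give no peak even when the instrument works and the cells are assimilating nitrate.

1. Withhold nitrogen for four days to prime the response.
2. Add 500 μM nitrate in the light without ammonium, since darkness and ammonium weaken induction.
3. Collect at three and six hours to catch the accumulated enzyme.
4. Lyse promptly, because it disappears within hours of nitrate removal.
5. Verify a rise over starved cells, as the best timing may vary by strain.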